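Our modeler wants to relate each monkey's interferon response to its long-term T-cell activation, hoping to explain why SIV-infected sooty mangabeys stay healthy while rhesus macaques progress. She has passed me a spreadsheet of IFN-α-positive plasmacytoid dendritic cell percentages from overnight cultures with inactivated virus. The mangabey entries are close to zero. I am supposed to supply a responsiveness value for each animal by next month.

Before handing over zeros, I need to find out when secretion was blocked. Mangabeys respond strongly within 2 hours but stop sooner than macaques, so late brefeldin A could make her model mistake brevity for absence. If it went in around 8 hours, I will repeat the cultures on immediately processed blood, adding 10 µg/mL at 2 hours and staining at 18. Timing is not proven to explain the whole gap, so I will run an 8-hour block alongside. She will get response size and, from an unblocked mRNA time course, duration as separate inputs.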